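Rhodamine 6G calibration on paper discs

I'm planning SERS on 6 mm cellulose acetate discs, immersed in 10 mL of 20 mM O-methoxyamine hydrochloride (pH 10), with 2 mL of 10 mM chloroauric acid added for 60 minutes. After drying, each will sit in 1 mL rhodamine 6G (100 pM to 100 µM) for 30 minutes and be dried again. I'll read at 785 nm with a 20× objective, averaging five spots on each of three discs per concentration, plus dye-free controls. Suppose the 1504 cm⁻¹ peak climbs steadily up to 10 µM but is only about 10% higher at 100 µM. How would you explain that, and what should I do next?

A tenfold rise in concentration giving only 10% more signal makes me think about how much enhancing surface is available. SERS comes mostly from molecules within a few nanometres of the gold, particularly in gaps between particles. Once those sites fill, additional dye dries onto the polymer or onto other dye and contributes little. The supply is ample: 1 mL at 10 µM contains 10 nmol, whereas a monolayer over the disc's 0.28 cm² face needs very roughly 0.05 nmol. Porosity increases the area considerably, but hot spots make up only a small part of it.

Could the flattening be optical? Rhodamine 6G absorbs near 530 nm, so it should absorb almost none of the 785 nm excitation or the scattered light near 890 nm. Self-absorption is therefore a poor explanation. Detector saturation could compress the peak, but it would require raw counts near the instrument's limit, and would flatten strong bands while weaker ones kept growing. That is less likely, and repeating one reading at a shorter exposure would rule it out.

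I would read this as ordinary saturation of the SERS-active adsorption sites. As a rough check, a Langmuir curve with half-saturation near 1 µM gives 91% occupancy at 10 µM and 99% at 100 µM, close to the observed difference.

Next I'd add points around 0.3, 1, 3 and 30 µM, keep the 30 minute soak fixed, and fit the blank-corrected peak area with a saturating curve. I'd quantify only where the slope is useful, probably up to a few micromolar, use a straight line only where the residuals support it, and set the detection limit from the dye-free discs. The 100 µM point belongs on the plot as the plateau, and unknowns reading near it should be diluted and measured on fresh discs.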